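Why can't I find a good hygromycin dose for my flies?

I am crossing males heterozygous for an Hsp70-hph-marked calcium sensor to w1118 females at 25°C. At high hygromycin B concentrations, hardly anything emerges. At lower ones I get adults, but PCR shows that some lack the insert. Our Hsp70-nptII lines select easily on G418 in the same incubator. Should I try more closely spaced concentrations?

Your counts arise from carriers and non-carriers dying at similar doses, which happens when carriers make too little resistance enzyme. Basal Hsp70 expression can handle G418, puromycin or blasticidin yet fail with hph, so finer dose steps probably won't help. Put the vials in a 37°C bath for 30 minutes, 24 hours after setup and on days 3, 5 and 7. Insertion site matters too, so repeat your titration with and without heat, including w1118 alone. Choose the lowest dose that kills all non-carriers while your cross yields about half as many adults as equally heated vehicle vials.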